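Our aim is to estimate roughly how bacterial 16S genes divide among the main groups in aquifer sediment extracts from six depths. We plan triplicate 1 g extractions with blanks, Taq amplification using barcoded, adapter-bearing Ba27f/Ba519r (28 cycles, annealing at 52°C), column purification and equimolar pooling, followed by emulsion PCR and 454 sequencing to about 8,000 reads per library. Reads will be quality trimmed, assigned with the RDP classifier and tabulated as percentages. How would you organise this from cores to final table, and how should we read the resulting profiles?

What we need is for a group's share of reads to follow its share of starting genes approximately, so let's size up the amplification bias. A persistent 2% advantage per cycle compounds to roughly 1.7-fold over 28 cycles. That could swap two similarly abundant groups, but a tenfold distortion needs nearly 9% every cycle. These broad primers, a permissive 52°C anneal and similar amplicon lengths make that unlikely for most major groups, although individual mismatched lineages may be undercounted. Emulsion PCR amplifies molecules separately, which limits further competition.

Low biomass could matter at some depths, because reagent DNA would then contribute an appreciable share. Our blanks address that: if they yield far less product than the samples and contain different taxa, contamination will not change the main profile.

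We would section the cores, discard the outer surfaces, homogenise each depth and freeze promptly. We then extract the eighteen aliquots with blanks, check a dilution for inhibition, and amplify similar DNA inputs with one barcode per extract. After column purification, we check that primer dimers are gone, quantify by fluorescence and pool equimolarly. A known DNA mixture run alongside would show the size of any bias. After sequencing, we demultiplex, remove primers, trim poor ends, and discard short reads, chimeras and nonbacterial or organelle sequences. We classify at a fixed RDP confidence, such as 80%, retaining unclassified bacteria in the denominator.

Our final table should give each phylum's or class's mean percentage and range at each depth, with retained read counts. At 8,000 reads, a 10% group has a sampling error of only about 0.3 percentage points. We can read these profiles as semiquantitative estimates of 16S gene shares in the extracts, trusting dominant groups and large depth trends more than close rankings. They meet our aim, although they do not give cell proportions or abundance per gram.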